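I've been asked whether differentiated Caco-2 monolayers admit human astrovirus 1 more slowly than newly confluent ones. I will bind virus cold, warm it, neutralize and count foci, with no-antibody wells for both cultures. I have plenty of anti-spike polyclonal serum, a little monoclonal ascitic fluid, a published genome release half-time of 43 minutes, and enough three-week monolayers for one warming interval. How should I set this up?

The two cultures may bind different amounts of virus, but dividing each by its own no-antibody count takes care of that.

The harder matter is that I get one look, and the only time on hand comes from another method. A half-time belongs to the process and the means of arresting it together. Change the means, and even a step that must come earlier can register later.

It would be natural to treat 43 minutes as a ceiling, since virus is taken up before it uncoats. But my means of arrest is antibody, which might impede entry in progress or delay visible infection. Neither idea has been tested. Whatever the reason, a short interval would push both cultures towards zero, and I could spend three weeks' growth on a false finding of no difference.

Half-escape for this virus is slower than genome release and varies with the reagent: about an hour with monoclonal and two with serum, each at 1:50 for an hour. So I'll choose the reagent first, taking the plentiful serum, and fix its dilution, exposure and temperature. On newly confluent cells I'll sample 0, 30, 60, 120, 180 and 240 minutes, continuing if there is no plateau. Many survivors at zero would send me back to check neutralization and chilling. Both cultures will then be compared at the time when the young cells reach an escaped fraction of 0.5. If I switch to the monoclonal, I'll make a new curve.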